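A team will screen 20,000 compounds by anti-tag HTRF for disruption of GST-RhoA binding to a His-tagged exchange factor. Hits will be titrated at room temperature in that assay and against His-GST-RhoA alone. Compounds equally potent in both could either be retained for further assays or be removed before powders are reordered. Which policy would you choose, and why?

The two assays have the target in common as well as the detection reagents. When a test and its control share a binding site, one binding event can drive both, so matching potencies cannot identify which shared component is affected.

Here a RhoA ligand might both displace the exchange factor and dim His-GST-RhoA. Altered association between GST-dimerised molecules is a plausible, unproven route. Removing such compounds risks labelling true binders as interference.

The team should retain them, because inhibition without the partner does not demonstrate an artefact. It should titrate His-GST-RhoA to match the primary signal, then run dose responses against His-GST at the same protein concentration, with identical antibodies and buffer. Comparable inhibition of this tag-only control warrants rejection. A flat curve makes the compound a candidate binder, although aggregation or denaturation of RhoA could give the same pattern. Each candidate should then be tested for direct binding to GST-free RhoA by thermophoresis or SPR.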